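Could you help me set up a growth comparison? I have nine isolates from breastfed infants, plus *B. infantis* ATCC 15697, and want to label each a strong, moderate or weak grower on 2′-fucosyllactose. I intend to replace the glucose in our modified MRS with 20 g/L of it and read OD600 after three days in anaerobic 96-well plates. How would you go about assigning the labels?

Give each strain a concentration series first: 2, 4, 6, 8, 10, 15, 18 and 20 g/L, all at equal medium strength. More sugar can mean a lower final OD. ATCC 15697 peaks at 4–8 g/L, and your planned 20 g/L understates its attainable OD by nearly half, enough to make a good grower look mediocre. Your isolates may peak elsewhere or show no decline. After three days, resuspend and read the wells, then label each strain by its OD near its own peak, stating the concentration alongside.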